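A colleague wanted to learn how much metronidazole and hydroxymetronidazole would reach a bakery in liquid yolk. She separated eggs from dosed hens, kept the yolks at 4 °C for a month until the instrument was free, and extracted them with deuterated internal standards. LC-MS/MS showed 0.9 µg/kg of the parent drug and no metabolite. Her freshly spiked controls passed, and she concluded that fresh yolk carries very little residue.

Chilling samples and trusting spike recoveries is routine, but it misses everything lost before extraction. In egg, a refrigerated month removes around 60% of metronidazole and 75% of its metabolite, so her negative could have begun as a positive. She should repeat with fresh yolks, assay some immediately, and freeze single-use portions at −20 °C that day, which preserves egg residues for a month. The evidence is limited and separated yolk may differ, so she should compare stored portions with initial results and avoid scaling up her old numbers.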